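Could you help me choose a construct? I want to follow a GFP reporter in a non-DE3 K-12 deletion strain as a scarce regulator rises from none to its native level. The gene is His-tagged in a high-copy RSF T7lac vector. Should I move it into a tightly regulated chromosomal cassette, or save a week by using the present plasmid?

Your question raises the issue of whether a supposedly idle construct is really idle, since leftover activity can be substantial. A tetracycline switch moved into Pseudomonas putida, for instance, can be almost fully on without inducer.

Your plasmid may also express without T7 polymerase, possibly through the host's enzyme. Such vectors can give IPTG-adjustable amounts above native, so when a modest excess will do, a low-micromolar titration and an immunoblot come before any cloning.

That shortcut depends on tolerating an excess, and your whole range lies between zero and native. The plasmid cannot be relied on for either end. Make the tightly regulated chromosomal construct, as you normally would, and run your induction series from that.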